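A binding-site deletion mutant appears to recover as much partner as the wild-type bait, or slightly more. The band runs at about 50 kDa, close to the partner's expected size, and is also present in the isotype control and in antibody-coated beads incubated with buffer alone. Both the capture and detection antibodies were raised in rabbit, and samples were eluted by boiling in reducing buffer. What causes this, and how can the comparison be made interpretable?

The band is almost certainly IgG heavy chain, since it appears with no lysate at all. Boiling in reducing buffer releases the rabbit capture antibody's 50 kDa chain, which your anti-rabbit secondary then detects. Every lane has similar antibody, so this blot says nothing yet about the mutant.

The quickest fix is to rerun any remaining eluate with a conformation-specific secondary such as TrueBlot, keeping the samples fully reduced and denatured. A light-chain-specific anti-rabbit secondary also works, moving most of the antibody signal to 25 kDa. If background persists, there are other options:

- Detect with a directly labelled primary, or a mouse primary and a cross-adsorbed secondary.
- Crosslink the capture antibody to the beads with BS3 or DMP and elute with 0.1 M glycine at pH 2.5, neutralising promptly.
- Elute without reducing agent at 70 °C so that most IgG stays near 150 kDa, provided the partner runs normally that way.
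- Use nanobody beads if the bait has a suitable tag.

Keep both controls, and trust the comparison only when they are blank at 50 kDa and the partner is visible in the input. Then quantify partner relative to recovered bait on unsaturated exposures across three experiments, because the deletion may change bait expression or capture.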